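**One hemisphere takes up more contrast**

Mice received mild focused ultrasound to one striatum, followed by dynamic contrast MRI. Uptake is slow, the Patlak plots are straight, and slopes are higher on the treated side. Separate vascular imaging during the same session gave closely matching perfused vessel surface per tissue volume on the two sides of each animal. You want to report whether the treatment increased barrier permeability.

**Assessment:** Comparing slopes misleads when regions differ in vessel surface, because the slope approximates surface multiplied by permeability. That is a concern in chronic white matter lesions, where you would report plasma volume (vp) and contrasts with and without it. Labs find differing vp directions in such lesions and their rims, so it needs checking in each dataset. Fewer, wider vessels also hold more plasma per unit surface, allowing adjustment to hide leakier walls.

Here, perfused surface was measured independently and matches between sides. It cannot account for the steeper slope, so the ordinary comparison answers your question without a vp covariate.

**Action:** Fit the mean concentration curve from each striatum. Subtract the untreated slope from the treated slope within each mouse, and use a paired t-test if those differences are roughly normal. Give the mean for each side and the mean difference with its 95% confidence interval. If the interval lies above zero, report the result as evidence of increased permeability on the treated side.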